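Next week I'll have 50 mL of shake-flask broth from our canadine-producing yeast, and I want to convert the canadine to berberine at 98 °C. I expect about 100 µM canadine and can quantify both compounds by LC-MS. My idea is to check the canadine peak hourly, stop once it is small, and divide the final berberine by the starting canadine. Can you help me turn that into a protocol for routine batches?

Build the protocol around the berberine peak. Most of your canadine will disappear by 4 hours, yet heating for 36 hours gives about four times as much berberine. The missing material is probably passing through partly oxidized forms, and much of it turns into product if you keep heating. Plan on about 36 hours. The exact time to a plateau isn't established, so use this first batch to find it.

1. Assay the unheated broth for canadine (S0) and berberine (P0), both in µM. Broth can contain much of its final berberine before you heat it.

2. Calibrate the berberine assay up to S0 + P0, the concentration you would reach with complete conversion.

3. Prepare three sealed aliquots for each of 0, 4, 12, 24, 36 and 48 hours. Use identical tubes and fill volumes so that the air headspace is consistent, and weigh each tube empty and filled.

4. Heat at 98 °C, removing each set at its time. Cool and reweigh the tubes, then measure canadine (S) and berberine (P). Correct for water loss by multiplying each reading by the fraction of broth mass remaining.

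5. Calculate net yield as (P − P0)/S0 and unaccounted material as S0 − S − (P − P0). If S0 were 100 µM, P0 were 55 µM and P were 95 µM, your proposed calculation would say 95% when the conversion was really 40%. Net yields run from about a third to 80% depending on the broth, so you need your own value.

6. Plot net berberine against time and look for the point where it no longer rises beyond replicate error between samples many hours apart. If it is still climbing at 48 hours, extend the series.

Once berberine levels off or falls, record the remaining deficit as loss under these conditions, and write the earliest time that gave the maximum into your routine protocol.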